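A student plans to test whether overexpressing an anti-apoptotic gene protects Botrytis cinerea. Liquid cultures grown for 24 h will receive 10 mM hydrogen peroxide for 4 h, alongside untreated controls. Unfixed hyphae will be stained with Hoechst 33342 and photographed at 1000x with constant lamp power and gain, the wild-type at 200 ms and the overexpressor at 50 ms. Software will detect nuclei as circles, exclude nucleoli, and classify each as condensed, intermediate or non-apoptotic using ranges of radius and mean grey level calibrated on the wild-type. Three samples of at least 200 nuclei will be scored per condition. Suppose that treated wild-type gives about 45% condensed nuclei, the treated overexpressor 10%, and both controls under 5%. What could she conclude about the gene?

The classifier responds to the radius and grey level of each nucleus. Condensed chromatin packs Hoechst into a smaller area, so it is recognised as small and bright. Grey level also scales approximately with exposure time, however, and the overexpressor is photographed for only a quarter as long. At constant lamp power and gain, an identical nucleus will give about a quarter of the background-corrected signal.

Automated circle detection will always miss or misclassify some irregular nuclei. If the images were comparable, such errors would affect both strains similarly and would hardly turn 45% into 10%. Here the fixed brightness ranges come from wild-type images at 200 ms, so the error runs in one direction. Halving the projected area of a nucleus roughly doubles its mean brightness, which means that a fourfold exposure difference can easily outweigh condensation itself. Condensed overexpressor nuclei would fall into the intermediate or non-apoptotic classes, and the faintest might go undetected. Even if the shorter exposure was chosen because that strain stains more brightly, exact compensation cannot be assumed.

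If the gene did nothing, the expected result would still be many condensed nuclei in the treated wild-type and few in the treated overexpressor. Both untreated controls would also remain below 5%, because dimming cannot reveal itself where there are almost no condensed nuclei to lose.

She therefore cannot conclude that the gene protects, since the exposure difference alone could produce the whole effect. She should image both strains at one non-saturating exposure, check that untreated nuclei have similar brightness, and recalibrate. Photographing the same treated wild-type fields at 200 and 50 ms would show the size of the artefact. Existing linear, unsaturated images might be rescued by subtracting background and scaling for exposure. Protection would be supported only if the difference persists, ideally alongside better survival after peroxide.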